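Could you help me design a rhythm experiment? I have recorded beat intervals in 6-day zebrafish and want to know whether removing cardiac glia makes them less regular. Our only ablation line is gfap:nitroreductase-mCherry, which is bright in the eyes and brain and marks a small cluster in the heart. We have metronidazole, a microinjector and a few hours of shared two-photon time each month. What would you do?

Deliver the metronidazole through the caudal vein. This can deplete cardiac cells without detectably depleting retinal cells carrying the same transgene. Adding it to the water would expose all the glia and leave any arrhythmia ambiguous.

Do not abandon the idea because injected concentration × injected volume / body volume falls far below a bath dose. That describes the drug after mixing, and the heart is exposed beforehand. Likewise, being able to enter the brain does not mean reaching a lethal concentration there.

Start with about eight larvae per group, including vehicle-injected siblings. Try several doses, given once or daily over days 3 to 5, remembering that cardiac glia appear around day 4. At day 6, subtract image background and compute 1 − treated mean / vehicle mean for cardiac and retinal mCherry. Choose the mildest regimen that depletes the heart.

Partial damage elsewhere remains possible, so image the brain and use larger groups before claiming sparing. Spend your two-photon time confirming the rhythm phenotype by laser ablation, with sham controls.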